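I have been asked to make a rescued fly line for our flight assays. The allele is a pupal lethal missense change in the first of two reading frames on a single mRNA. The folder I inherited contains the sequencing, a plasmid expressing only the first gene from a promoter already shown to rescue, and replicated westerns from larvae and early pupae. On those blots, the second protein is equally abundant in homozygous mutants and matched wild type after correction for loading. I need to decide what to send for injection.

My first question is whether the plasmid replaces everything these flies lack. When two proteins come from one message, a point mutation assigned to one can also lower the other, perhaps through RNA stability or translation. Restoring only the named gene can then produce flies that survive but perform poorly. If I had only the sequencing, I would supply both genes intact.

Here, though, the second protein has been measured in homozygotes carrying this very allele, with replicates, before they die. The quantity I care about is (mutant signal / mutant loading control) divided by (wild-type signal / wild-type loading control). Equal abundance makes that about 1. This allele spares the partner, so ordinary single-gene rescue is appropriate and I will use the plasmid I have.

1. I will verify the insert and keep the existing promoter, since a replacement would need its own validation.
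2. I will have the construct integrated at a defined landing site and obtain an empty-vector insertion at the same site, so that I can recognize effects of the insertion itself.
3. I will bring the transgene and mutation into our reference background, cross them together and confirm that homozygous mutants now reach adulthood.
4. I will score every emerging adult before setting aside malformed ones. Selecting good wings first would make an incomplete rescue look complete.
5. I will compare flight with background-matched wild type of the same age and sex, because survival may need less of the restored protein than flying does.
6. I will compare wild-type flies carrying zero, one and two transgene copies, alongside the insertion-site controls, to see whether extra dosage does harm.

If the line looks and flies like wild type and tolerates the dosage, it becomes our baseline. The single-gene plasmid can go out as soon as its insert is verified.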